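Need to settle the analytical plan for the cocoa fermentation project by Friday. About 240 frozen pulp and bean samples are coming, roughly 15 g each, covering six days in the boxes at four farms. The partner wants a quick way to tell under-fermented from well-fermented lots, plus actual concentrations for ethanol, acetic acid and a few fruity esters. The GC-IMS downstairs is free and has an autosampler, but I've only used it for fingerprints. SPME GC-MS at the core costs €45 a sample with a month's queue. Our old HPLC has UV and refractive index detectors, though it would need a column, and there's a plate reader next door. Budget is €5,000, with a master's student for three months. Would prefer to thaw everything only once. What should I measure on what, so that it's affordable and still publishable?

Fingerprint all 240 by GC-IMS, and quantify ethanol and acetic acid by HPLC with refractive index detection (ion-exclusion column, 5 mM sulfuric acid, 0.6 mL/min, 50 °C), gaining sugars and lactic acid too. Quantify esters by GC-MS in 40 bean samples spanning farms and days, using labelled internal standards.

Allow roughly €1,700 for column and guard, €2,250 for GC-MS including ten calibration runs, and €1,000 for supplies. Book the core now, and test the HPLC before buying. If it fails, use enzymatic plate kits.

Grind frozen and split once: 1 g for IMS, 2 g each for HPLC and GC-MS, and the rest in reserve. Pilot dilutions, since ethanol overloads IMS, then randomise with pooled QCs. Ethyl acetate and diacetyl can mimic acetic acid on a 5% phenyl column, though not on every setup, so run all three standards before naming those IMS spots.

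Ask the partner for cut-test grades, and validate your classifier leaving out one farm at a time.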